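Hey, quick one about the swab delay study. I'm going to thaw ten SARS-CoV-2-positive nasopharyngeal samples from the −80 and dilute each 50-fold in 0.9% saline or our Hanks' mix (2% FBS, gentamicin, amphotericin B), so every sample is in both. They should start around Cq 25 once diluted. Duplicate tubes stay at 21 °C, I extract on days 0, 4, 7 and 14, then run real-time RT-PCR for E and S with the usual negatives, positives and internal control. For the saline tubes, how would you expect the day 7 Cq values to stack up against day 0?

Let's line up a day 7 saline tube against its day 0 partner. They share the specimen, the thaw, the dilution and the diluent. Any damage from freezing, and any constant effect of saline on extraction, should therefore cancel. What doesn't cancel is a week at 21 °C and being processed on a different day.

Could saline protect the RNA too poorly over that week? It has no buffer or protein, so we might lose some material to nucleases or the tube wall, and that loss would grow with time. But we are measuring short RNA targets, largely sheltered in virions and protein complexes, and they remain detectable well after infectivity falls. Ordinary commercial transport medium is mainly designed to preserve infectivity and isn't an RNase-blocking preservative either. Our 50-fold dilution also thins out the specimen's nucleases and microbes, while saline offers little to grow on. We would need to lose half the target to gain one cycle, and about 90% to gain 3.3. The first is possible in some tubes, but the second is unlikely across the set. Starting at Cq 25, we have roughly ten cycles, or a thousandfold loss, before detection becomes doubtful.

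Then we have the separate extractions and PCR runs. Those can shift a whole day's results by roughly half a cycle to a cycle, and pairing the samples won't remove that. The positive and internal controls should reveal such a shift, provided we keep their inputs and the threshold settings consistent. It limits how much we can read into a tiny change, but wouldn't hide major decay.

We should expect the day 7 saline values to be about the same as day 0, around Cq 25 to 26 for both E and S. Most should fall within roughly one cycle of their starting value, with all ten samples still clearly positive.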